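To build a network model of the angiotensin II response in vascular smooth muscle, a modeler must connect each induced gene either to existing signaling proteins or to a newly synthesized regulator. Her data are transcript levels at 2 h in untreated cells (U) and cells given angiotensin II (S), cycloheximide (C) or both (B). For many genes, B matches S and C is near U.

The usual rule wires genes directly when B equals S, but equal totals can conceal different histories.

Abundance is starting RNA plus accumulated synthesis minus decay. Losing a newly made activator reduces early synthesis, while losing feedback repressors plausibly prolongs it. These effects can cancel by 2 h. Both depend on stimulation, so C can remain low.

She must therefore measure before they cancel, at each gene's first rise. Surviving induction is (B − U)/(S − U) in linear units, and inhibition is one minus that. Conventionally, inhibition staying below 20% supports direct wiring, while 20–80% early suggests a newly made regulator contributes.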